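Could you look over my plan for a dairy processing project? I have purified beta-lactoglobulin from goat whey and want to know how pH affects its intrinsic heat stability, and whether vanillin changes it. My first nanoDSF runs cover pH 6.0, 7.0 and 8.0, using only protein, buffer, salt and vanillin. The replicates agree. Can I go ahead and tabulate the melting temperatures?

A melting temperature (Tm) reflects the protein plus whatever is bound to it, including metal nobody added. Surface groups can pick up zinc or other ions from reagents and equipment, and binding to the folded state raises Tm. Histidine binds metal better above about pH 6.5, so this could distort your pH trend. I cannot predict whether it does, so test it.

Set aside half your material untreated. Equilibrate washed Chelex chelating resin in each buffer until the pH is steady. Mix protein, buffer and vanillin stock separately with about 50 mg/mL for an hour, then transfer them off the resin into metal-free plastic. Recheck pH and concentrations. At every pH, melt both sets with and without vanillin in triplicate, matching concentration and ramp rate.

If Tm(untreated) − Tm(treated) clearly exceeds scatter, check that 1 mM EDTA agrees, that retreatment changes nothing further, and that one equivalent of the suspected metal raises Tm again. Tabulate the treated values, labelled as such, and calculate vanillin shifts from them. Any bound fatty acids will remain after chelation.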